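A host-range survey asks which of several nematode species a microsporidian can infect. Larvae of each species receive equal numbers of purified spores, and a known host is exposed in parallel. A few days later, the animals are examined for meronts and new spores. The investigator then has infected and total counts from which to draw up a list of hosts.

Each count reflects both the animal's susceptibility and the spores' condition. Permissive hosts can be infected even by weakened spores, whereas marginal hosts may require fully potent ones. Any damage from storage at −80°C can therefore remove marginal hosts from the list while the control still passes.

It follows that negatives need the freshest inoculum. Have larvae waiting, purify spores from live cultures, and expose the larvae immediately, without freezing, before reporting any species as uninfected. This loss is poorly documented, so check it by comparing one preparation fresh and stored on your least susceptible host.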